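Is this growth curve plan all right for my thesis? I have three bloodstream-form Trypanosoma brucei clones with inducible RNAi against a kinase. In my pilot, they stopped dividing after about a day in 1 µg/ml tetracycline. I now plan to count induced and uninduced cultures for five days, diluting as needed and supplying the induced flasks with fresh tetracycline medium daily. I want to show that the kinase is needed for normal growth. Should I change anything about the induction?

Your induction is fine, so stay with 1 µg/ml. Surplus inducer becomes a concern when people wash it out to ask whether an arrest reverses, as the residue may keep the gene silenced. Those experiments call for doxycycline, titrated from a starting guess of 300 pg/ml to the smallest fully arresting dose. You are supplying tetracycline for all five days and want the gene off throughout, so finding the minimum would gain you nothing. Run the curves as planned, correct for your dilutions, and confirm that the kinase transcript falls.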